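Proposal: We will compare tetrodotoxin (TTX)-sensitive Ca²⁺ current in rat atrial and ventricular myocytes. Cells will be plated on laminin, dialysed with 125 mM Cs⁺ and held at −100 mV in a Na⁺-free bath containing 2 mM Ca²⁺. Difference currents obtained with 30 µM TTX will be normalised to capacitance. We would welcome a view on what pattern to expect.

Review: Every recording relies on the same auxiliary ingredient, in great excess over the ion being studied. Such ingredients need only be slightly less inert than assumed to govern an outcome. When DNA is delivered into Ilyonectria fungi, for example, the sugar included for osmotic support can decide whether the procedure works at all, although nobody knows why.

For your auxiliary, Cs⁺, there is a known route of interference. It exits through cardiac Na⁺ channels, producing a TTX-sensitive current that opposes Ca²⁺ entry and can overwhelm it in mouse left ventricular apex. I cannot give the balance for rat, but I suspect that you would see reduced inward currents, or even outward ones. A chamber difference in Cs⁺ efflux could then be reported as a difference in Ca²⁺ entry.

Please base the comparison on an impermeant internal cation. Use 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl, with no Cs⁺, K⁺ or Na⁺ from any source. Include a pilot against your present solution in both chambers. If my suspicion holds, NMDG should remove the outward component and leave more inward current between −90 and −25 mV.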